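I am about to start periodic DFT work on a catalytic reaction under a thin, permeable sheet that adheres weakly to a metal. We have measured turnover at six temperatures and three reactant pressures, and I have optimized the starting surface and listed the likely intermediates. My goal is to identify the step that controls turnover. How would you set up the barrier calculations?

Calculate the entire pathway twice, first with the sheet fully relaxed, then with every sheet atom's x and y held at their initial values and z free. Its alignment during reaction is unknown and can alter a barrier by around 0.7 eV, so a single setup could misidentify your controlling step. Freezing everything would also block lifting over adsorbates. Include reactant passage through the sheet in both pathways, and build a kinetic model from each. If the same step controls both, trust that assignment. Otherwise, report both possibilities.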